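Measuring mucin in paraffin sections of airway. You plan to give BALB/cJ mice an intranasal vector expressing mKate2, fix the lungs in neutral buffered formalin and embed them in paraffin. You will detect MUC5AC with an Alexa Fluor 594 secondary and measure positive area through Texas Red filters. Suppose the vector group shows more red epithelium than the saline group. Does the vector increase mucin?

That reading cannot tell you, because mKate2 stays clearly fluorescent in mouse lung after fixation, embedding and dewaxing. Texas Red filters collect it together with Alexa Fluor 594, so every bright reporter cell outside the mucin adds area, and only in the vector group.

To confirm the source, run a vector section and a saline section through the whole protocol, including any retrieval, without antibodies. Image both at your intended exposure and threshold. Signal in the vector section alone indicates reporter, while signal in both means autofluorescence needs attention. If neither crosses the threshold, the channel is usable. Where the vector injures the airway, use similarly treated reporter-free lung as the negative, since injury can alter background.

Do not try to rescue slides that carry both signals. A higher threshold cannot distinguish equally bright sources, and masking reporter cells can discard real mucin.

Leave Texas Red to mKate2 and stain fresh sections for MUC5AC, trying Alexa Fluor 647 first. Check that channel on the same controls and set its threshold against them before comparing groups.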